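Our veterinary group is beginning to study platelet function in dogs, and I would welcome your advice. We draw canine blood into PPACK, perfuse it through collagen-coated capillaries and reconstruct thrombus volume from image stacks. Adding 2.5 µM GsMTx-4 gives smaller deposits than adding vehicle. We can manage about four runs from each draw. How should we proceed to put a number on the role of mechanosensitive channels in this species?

Block P2X1 completely with NF449, and measure what GsMTx-4 removes on top of that block. In human platelets, 2.5 µM GsMTx-4 lowers P2X1 calcium responses by roughly 40%. Blood ectonucleotidases keep this receptor responsive, and it helps thrombi grow, so some of your shrinkage may be unrelated to mechanosensing. The human figure is approximate and may not carry over to dogs, which makes the first step essential.

1. Validate the drugs in canine cells. Load washed platelets with Fura-2, provide external calcium, and include 0.32 U/mL apyrase so that P2X1 does not desensitise. Obtain a clear response to 10 µM α,β-methylene ATP, then confirm that 1 µM NF449 abolishes it. If any signal survives, establish full blockade before continuing. See how much your GsMTx-4 dose inhibits it too.
2. Spend your four runs on vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N) and the two together (NG). Keep solvent and timing identical. Thirty seconds with the peptide is enough to see an effect in human blood, so start there.
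3. Measure the volumes and work out 100 × (1 − NG/N) for each dog. This is your main result, the percentage lost when P2X1 is already out of action.
4. Work out 100 × (N − NG)/C as well, which scales that loss to the untreated thrombus. Say which denominator each value uses. Their distance from the vehicle-based estimate is not purely off-target action, since pathways can overlap and NF449 leaves less to inhibit.
5. Inspect the controls. If N equals C, look for receptor desensitisation or failed antagonist before claiming a species difference. To check shear dependence, test whether GsMTx-4 spares collagen-induced aggregation in a stirred suspension.

If NG falls consistently below N, you can report a P2X1-independent, GsMTx-4-sensitive component in dogs. Assigning it to Piezo1 would take genetic evidence.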